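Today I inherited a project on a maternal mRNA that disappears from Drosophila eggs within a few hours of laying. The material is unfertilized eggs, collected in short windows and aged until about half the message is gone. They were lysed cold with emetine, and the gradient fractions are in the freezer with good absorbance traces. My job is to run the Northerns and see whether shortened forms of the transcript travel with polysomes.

A hasty verdict that these samples need remaking with actinomycin D would be wrong, and would waste good fractions. That treatment helps in growing cells, where new transcripts continually top up the intact band and obscure the decay products. There I would block synthesis for roughly a half-life and only then arrest the ribosomes.

These eggs are unfertilized, though. The mother deposited the message during oogenesis, and no zygotic transcription is replacing it. Ageing the eggs has already let a fixed stock run halfway down, so an inhibitor has nothing to contribute.

I will go ahead with the fractions as they are. I will extract the RNA, run denaturing gels and hybridize separately with probes near the start and end of the coding region, taking short and long exposures. I am looking for smaller species in the heavy fractions that retain the 3′ part but lack the 5′ part. If they appear, I will still need a ribosome runoff control before attributing their sedimentation to active translation.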